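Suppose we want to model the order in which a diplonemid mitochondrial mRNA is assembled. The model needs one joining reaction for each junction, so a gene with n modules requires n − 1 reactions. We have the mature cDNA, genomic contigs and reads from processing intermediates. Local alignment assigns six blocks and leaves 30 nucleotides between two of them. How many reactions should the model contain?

The natural first move is to count the remainder as a seventh module, giving six reactions. That assumes alignments end where modules end.

Consider how the cDNA arises. Editing converts A to inosine, read as G, and C to U, read as T, often densely near module ends. A local aligner trims such an end because its mismatches lower the score. Yet substitution moves no bases, so the trimmed sequence must lie directly beside the genomic match, in register.

It follows that we should extend both neighbours without gaps, using about 40 flanking bases in transcript orientation. Writing G as A and T as C in both sequences makes edited and unedited versions identical. Two equally frequent letters give a chance match of 0.5^L over L positions, so only long extensions persuade. Recoding discards direction, so we restore the letters and require A-to-G or C-to-T changes from genome to cDNA.

If the extensions close the gap, apart from any appended uridines, and precursors support them, the model needs five reactions. If they fail, the count remains open pending an equally tolerant search of all DNA data.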